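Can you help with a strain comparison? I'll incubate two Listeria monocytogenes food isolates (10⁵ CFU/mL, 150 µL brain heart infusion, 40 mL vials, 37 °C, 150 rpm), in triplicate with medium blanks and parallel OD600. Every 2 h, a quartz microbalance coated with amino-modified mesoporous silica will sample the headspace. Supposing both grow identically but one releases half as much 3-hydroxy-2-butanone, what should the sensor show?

The usual conversion from quartz frequency to mass was developed for thin, rigid, firmly attached films. A thin silica coating meets those conditions reasonably well, since it takes up vapour without softening as a polymer might. It does have a finite number of binding sites, though, so a twofold vapour difference will be compressed if the stronger producer starts to fill them.

Warm broth also releases water and other volatiles that will adsorb, probably giving a substantial shift. Could that imitate growth? Saturating 40 mL at 37 °C takes only roughly 2 µL of your 150 µL, so the humidity should settle early and be alike in every vial. Your time-matched medium blanks capture that background and any drift. To create a strain difference, it would have to differ between identically handled vials of the same broth, which is unlikely.

You should see both cultures lower the frequency beyond the blank as they become dense, with the weaker producer giving a smaller drop and becoming detectable later despite matching OD600 curves. Expect roughly half the blank-subtracted shift while the response is linear and dominated by 3-hydroxy-2-butanone. The raw shifts will be closer together, and the delay, roughly one doubling, may fall between your two-hourly samples. Use standards in the same broth to convert the later, larger signals into a production ratio.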